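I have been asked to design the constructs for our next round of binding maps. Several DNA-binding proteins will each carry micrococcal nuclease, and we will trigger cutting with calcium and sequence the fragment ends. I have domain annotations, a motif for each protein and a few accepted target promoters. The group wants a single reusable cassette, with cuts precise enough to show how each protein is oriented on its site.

My instinct is to trim the linker for precision, but the enzyme has to get to the DNA first. If a folded domain holds the tagged end away, 8 residues may give no cleavage. If that end is a long flexible tail, the tail probably sets the reach, and trimming gains me little.

I will therefore use about 33 mostly hydrophilic residues: eight from the vector, then 3×FLAG and a few joining residues. The epitope provides most of the length, so it must stay between protein and nuclease. This default has narrow support, and any shorter version will run beside it, protein by protein.

For direction, I need to choose the end held closest to DNA. If both flanks get cut, I will consider the other end, since symmetry does not prove unoriented binding.

I will call sites from a 30-second digest, subtract an equally normalized free nuclear MNase control, and compare flanks at strand-aligned motifs with p < 0.001. Late peaks with poor motifs will need independent confirmation before I count them.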